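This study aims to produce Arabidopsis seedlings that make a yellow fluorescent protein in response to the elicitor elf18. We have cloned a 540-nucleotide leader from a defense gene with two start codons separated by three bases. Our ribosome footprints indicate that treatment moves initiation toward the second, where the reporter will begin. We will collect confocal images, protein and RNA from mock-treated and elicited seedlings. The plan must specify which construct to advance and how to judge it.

Make the primary candidate a cassette that combines a strong Kozak context at the first start, a 15-nucleotide spacer and a frameshift. A frameshift alone leaves the reporter open to ribosomes that miss the first start, and adding only the context or only the spacer may not silence it.

We will keep the full leader and make the bases preceding the first start adenine-rich, with a purine at −3. Three native bases, five histidine codons and one extra base will give a gap of 19. We will exclude junctions with additional starts or a decoy-frame stop ahead of the reporter.

The comparators will be frameshift-only, frameshift plus context, and frameshift plus spacer, with in-frame counterparts as positive controls. A construct will advance if resting protein is undetectable by imaging and immunoblot, and elf18 raises protein without raising mRNA.

Induction can withstand a stronger first start and removal of native coding sequence, although support comes from a single leader. If background persists or induction is weak, we will adjust the context and change the spacer in three-nucleotide steps.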